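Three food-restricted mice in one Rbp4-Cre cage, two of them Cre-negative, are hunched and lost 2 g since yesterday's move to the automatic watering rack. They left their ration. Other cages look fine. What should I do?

They are most likely not getting water, because the valve is faulty or not engaged, or they haven't learned to use it. Thirsty mice stop eating, and the sick Cre-negatives argue against genotype. Give them a familiar bottle now, with hydration gel and moistened chow on the floor, and suspend food restriction.

Call the vet now too, since 2 g overnight on top of restriction is serious. Check each weight against its free-feeding baseline and your protocol's endpoints, and look for skin tenting and sunken eyes. Usual treatment, as the vet directs, is 0.5 to 1 mL of warmed sterile saline subcutaneously, with gentle heat under half the cage. A mouse that is cold, barely responsive or unable to drink is an emergency.

Then press the valve pin and check that the cage is fully docked. No flow means a supply fault, while good flow suggests they weren't using it. Tell the facility staff and test the other moved cages.

They should look brighter within hours and regain much of the weight by tomorrow. If they don't drink eagerly or improve, the vet should look for other illness. Record the incident, and restart restriction only once weights are stable and the vet agrees. At future moves, leave a bottle on for the first few days.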